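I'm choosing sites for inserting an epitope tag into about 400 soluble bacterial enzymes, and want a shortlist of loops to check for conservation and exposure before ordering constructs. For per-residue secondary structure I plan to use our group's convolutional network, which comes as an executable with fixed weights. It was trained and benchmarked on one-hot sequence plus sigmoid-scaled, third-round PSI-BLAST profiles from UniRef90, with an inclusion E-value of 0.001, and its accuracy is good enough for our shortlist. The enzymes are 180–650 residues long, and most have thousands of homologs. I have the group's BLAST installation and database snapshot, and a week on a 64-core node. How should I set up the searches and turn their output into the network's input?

Your network has fixed weights, so it expects profiles made the way its training profiles were. You have the same BLAST installation and database snapshot, which makes matching them realistic. A week on 64 cores allows about 27 core-hours per enzyme, which should be ample. A faster search tool would change the score distribution to save time you don't need.

With thousands of homologs, could three rounds drift into unrelated families? Occasionally they might, but the training searches ran that risk too, and you will inspect the loops afterwards. The limit on reported hits deserves more thought, because it can also restrict which sequences build the profile. Raising it sounds helpful, yet it would move you away from the benchmarked conditions. Likewise, masking and composition adjustment alter scores as well as suppressing spurious hits, so keep the group's settings.

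The output options matter too. PSI-BLAST normally saves the matrix used for the last search, whereas the option to save after the last round updates it once more. Follow the group's script there. Early convergence is harmless, since it means no new sequences qualified.

The text matrix contains two blocks of twenty columns. You want the first, holding the log-odds scores, because the sigmoid would flatten the percentages in the second. Transform each score x to 1/(1 + exp(-x)) and join these to the one-hot values, giving forty features per residue. Keep the training column order and padding, since a scrambled input can still yield plausible predictions.

So run each native, untagged sequence against your UniRef90 snapshot with -num_iterations 3, -inclusion_ethresh 0.001 and -out_ascii_pssm, as parallel single-threaded jobs within your memory limit, and convert as above. Before launching the batch, put one of the group's benchmark proteins through the whole pipeline and confirm that you reproduce its prediction. I am confident that this ordinary setup will serve your shortlist well.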